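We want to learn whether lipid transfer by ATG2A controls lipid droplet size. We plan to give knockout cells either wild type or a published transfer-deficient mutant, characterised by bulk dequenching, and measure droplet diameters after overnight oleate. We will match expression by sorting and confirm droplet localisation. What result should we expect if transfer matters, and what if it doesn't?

Possibly the same result, because your comparison trusts one change to remove just one thing. Functions that rest on shared parts often fail together, and the intended target gets all the blame. In simulated neural networks, shuffling connection strengths erases learned wiring but probably destabilises activity too, making the wiring seem more important than it is.

ATG2A holds membranes together as well as passing lipid between them. If your mutant holds them poorly, it could fail to restore droplet size even if transfer were irrelevant.

Several published transfer mutants reportedly tether badly, although the evidence is slight. Reaching a droplet doesn't demonstrate capture of a second membrane, and weak tethering itself lowers bulk dequenching. Titrate purified mutant and wild type, measuring capture of fluorescent liposomes by bead-bound membranes against a no-protein control. If tethering survives while transfer and rescue fail, you have support for a transfer requirement. Otherwise, report the two contributions as unresolved.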